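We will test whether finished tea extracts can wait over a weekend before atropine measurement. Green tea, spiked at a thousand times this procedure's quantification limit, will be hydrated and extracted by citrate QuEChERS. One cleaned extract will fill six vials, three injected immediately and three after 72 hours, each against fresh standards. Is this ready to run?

Comments: Discarding a layer can remove the substance sought, much as analysing only bacterial pellets misses a fluorinated product that accumulates in the medium. Hydrating tea does depress atropine peaks, probably by retaining the charged alkaloid in the water, so trace analysis should start with 30 minutes of shaking in acetonitrile alone.

To mislead here, however, the loss would have to differ between vials or leave too little to measure. All six share one extraction, and the signal is ample. Proceed as drafted.

1. Hydrate and extract as usual.
2. Mix the extract and fill the vials.
3. Divide the mean stored result by the mean initial result.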